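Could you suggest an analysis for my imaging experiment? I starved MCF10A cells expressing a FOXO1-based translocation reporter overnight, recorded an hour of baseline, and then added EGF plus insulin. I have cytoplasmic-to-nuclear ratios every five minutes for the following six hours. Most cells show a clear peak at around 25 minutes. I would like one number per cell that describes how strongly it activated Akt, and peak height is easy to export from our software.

Leave the first hour out of your score, and use 90-360 minutes instead. Under these conditions, the reporter takes about an hour to become Akt-specific. Other kinases probably contribute to early nuclear export, so peak height tends to overstate Akt's role. Baseline subtraction cannot fix this, because the stimulus itself causes the extra export.

With R as your ratio, calculate for each cell:

Score = median R at 90-360 minutes − median R during the baseline hour.

If a cell divides, end its trace about 75 minutes before the sharp mitotic drop.

Then validate the window. Repeat the stimulation after separate pretreatments with vehicle, MK2206 and ipatasertib, using the lowest fully effective doses, and include unstimulated wells. At each time, divide each inhibitor group's median change from baseline by the vehicle group's. Both fractions should stay near zero throughout your window, so start later if necessary. Expect inhibited cells to rise briefly before settling near or below unstimulated cells. That rise alone does not indicate drug failure.

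Finally, if the late traces bunch at a ceiling, reduce the growth factor dose or record longer.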